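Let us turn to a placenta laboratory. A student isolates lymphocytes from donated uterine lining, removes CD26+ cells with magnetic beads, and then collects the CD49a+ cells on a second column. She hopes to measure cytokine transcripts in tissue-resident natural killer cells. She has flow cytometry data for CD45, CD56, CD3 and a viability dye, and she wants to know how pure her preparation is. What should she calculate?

She should calculate the ordinary percentage. She gates on live single cells, counts those that are CD45-positive, CD56-positive and CD3-negative, and divides by all live single cells. She reports the CD3-positive share alongside it, since resident T cells can also carry CD49a.

Some of you will recognize these two columns from stem-cell-derived islet work. In that setting, δ cells can be retained with the β cells, and their transcripts are then credited to the wrong cell type. Experience varies between laboratories, so if you ever sort that material, find out for yourself by staining insulin together with somatostatin and counting the cells that have only somatostatin.

But look at what our student loaded. She began with uterine lymphocytes, which include no pancreatic δ cells, and a column cannot capture something that was never put on it. A somatostatin antibody would do nothing for her purity estimate. Her panel already identifies both her target and its likely companion, so if the percentage meets her usual threshold, she can extract the RNA.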